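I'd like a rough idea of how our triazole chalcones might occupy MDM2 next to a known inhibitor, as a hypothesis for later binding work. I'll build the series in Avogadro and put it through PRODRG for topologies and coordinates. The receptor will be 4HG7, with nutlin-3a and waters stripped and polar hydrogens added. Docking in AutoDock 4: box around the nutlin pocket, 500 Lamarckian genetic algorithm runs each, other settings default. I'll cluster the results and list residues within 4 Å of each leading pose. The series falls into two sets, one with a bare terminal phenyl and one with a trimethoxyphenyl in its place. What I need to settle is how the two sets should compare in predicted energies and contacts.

Expect similar energies, probably within roughly 1 kcal/mol, and largely shared contacts, with no dependable winner.

The common scaffold should occupy the hydrophobic cleft near Leu54, Ile61, Met62, Val93, His96 and Ile99. Trimethoxyphenyl should add rim contacts, but three extra torsions cost about 0.9 kcal/mol, offsetting the gain. AutoDock's error of roughly 2 to 3 kcal/mol exceeds the likely difference.

Could the protocol misplace them? Individual orientations may be wrong, but this pocket is already shaped around an inhibitor, and 500 runs sample generously. That suffices for a rough hypothesis. Redocking nutlin-3a supplies both the comparator and a pose check (within about 2 Å). Carry both sets into binding work.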